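An early sign of function can outlast the function, because it never tests the later steps. Algae stored in darkness can keep a respectable fluorescence ratio, Fv/Fm, with no measurable photosynthetic electron transport. The ratio describes what the remaining machinery could do, without asking it to work under light. Any marker of potential can flatter in this way.

Now consider a scheduling problem.

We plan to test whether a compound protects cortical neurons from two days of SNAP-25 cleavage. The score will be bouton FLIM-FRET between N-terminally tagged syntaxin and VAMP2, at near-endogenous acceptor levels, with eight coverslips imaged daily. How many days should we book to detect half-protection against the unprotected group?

Proximity, like the algal ratio, requires less than the full job. Assume that unprotected boutons read zero, and you will book too little time and mistake their signal for protection.

Cleavage nearly removes post-fusion cis complexes and the shaft signal, but syntaxin and VAMP2 stay associated in boutons, probably as binary complexes promoted by the active zone. Expect a fall from about 34% bound to 16%. Half-protection then means roughly nine points instead of seventeen, so at equal variance you need between three and four times the coverslips. Pilot both controls to get that variance, book accordingly, and reserve time to confirm protection by measuring release.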